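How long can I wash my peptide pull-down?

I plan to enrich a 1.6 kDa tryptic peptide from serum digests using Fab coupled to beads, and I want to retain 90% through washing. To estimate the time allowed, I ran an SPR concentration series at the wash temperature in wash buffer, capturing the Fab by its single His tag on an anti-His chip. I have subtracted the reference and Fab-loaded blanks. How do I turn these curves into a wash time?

Ignoring rebinding, your limit is t = −ln(0.9)/kd, or about 0.105/kd, so everything depends on getting kd right.

On your chip, peptide binding may itself release Fab, which is roughly thirty times heavier. Blanks never see peptide and cannot remove that loss. A global 1:1 fit that decays to zero would then tend to exaggerate kd, making you wash too briefly.

Check whether higher concentrations increasingly droop during injection or finish below baseline, and exclude binding to the reference. If neither shape appears, the global kd is fine. Otherwise, fit dissociation alone, starting at the injection's end, with R = A × exp(−kd × t) + offset. Allow a negative offset, and use this kd.

As a cross-check, fit association up to the plateau, before any droop, with R = Req × (1 − exp(−kobs × t)). Plotting kobs against concentration should give a line with an intercept near kd.

This workaround has not been independently verified. If kd rises with concentration or depends on the fitting window, remeasure using biotin capture. Either way, confirm recovery on your beads.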